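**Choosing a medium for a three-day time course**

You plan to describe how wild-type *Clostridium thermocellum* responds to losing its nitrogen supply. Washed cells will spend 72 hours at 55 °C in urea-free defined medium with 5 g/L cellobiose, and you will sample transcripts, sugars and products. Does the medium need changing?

No. Expect fermentation to halt after roughly a day, with around half the sugar remaining. That misleads people who remove nitrogen merely to measure what non-growing cells can do. Your subject is nitrogen starvation itself, so the halt belongs in your results.

Sample before, during and after the slowdown, alongside a complete-medium control. For each interval, calculate the cellobiose fermented by subtracting half the moles of glucose released from the moles of cellobiose consumed. Go ahead without urea for all three days.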